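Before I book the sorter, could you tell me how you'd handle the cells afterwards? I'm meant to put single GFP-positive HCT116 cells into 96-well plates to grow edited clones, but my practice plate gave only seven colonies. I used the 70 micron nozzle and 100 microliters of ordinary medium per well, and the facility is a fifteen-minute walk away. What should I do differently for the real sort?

Switch to the 100 micron nozzle at about 20 psi and sort into richer medium. HCT116 usually clones well, so seven colonies suggests sorting stress or droplets missing the wells. Ask for single-cell mode, a low event rate and a plate alignment check, including the corners.

Harvest at 50 to 70% confluence, strain, and keep the cells on ice in calcium-free PBS with 2% serum and 1 mM EDTA. Gate on live singlets with a viability dye, and avoid the very brightest GFP cells, which often recover poorly.

Prefill wells with 150 to 200 microliters of McCoy's 5A, half of it filtered conditioned medium, with 20% serum, antibiotics and 10 to 25 mM HEPES. Medium turns alkaline outside the incubator, so carry plates sealed in an insulated box and return promptly. Spin at 100 g for a minute, unseal, and leave them undisturbed in the incubator. Mark single colonies around day seven and expand around day fourteen.

Sort three to five plates, with 100 cells in one well of each to help you focus. Also collect a bulk GFP-positive tube. If cloning disappoints, you can let that pool recover, confirm editing, and dilute to 0.5 cells per well without booking another sort.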